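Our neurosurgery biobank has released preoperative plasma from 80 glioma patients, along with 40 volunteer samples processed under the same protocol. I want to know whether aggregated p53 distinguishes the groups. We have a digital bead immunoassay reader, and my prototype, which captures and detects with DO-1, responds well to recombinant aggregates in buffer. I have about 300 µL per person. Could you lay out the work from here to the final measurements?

Reopen the choice of detector before you spend the collection. Native p53 dimers and tetramers carry several DO-1 sites and may persist in plasma. They are the likely reason that DO-1 sandwiches give high readings in people without cancer, a weakness your buffer test cannot reveal.

1. Keep the DO-1 beads, which capture p53 regardless of folding. Add biotinylated PAb240 as a second candidate detector, because its epitope stays buried until the protein unfolds.

2. Compare the detectors on at least ten patients and ten volunteers. This is the decisive step. Plot enzymes per bead, calculate the area under the ROC curve, and select the pair that distinguishes the groups with volunteers close to the blank. Expect PAb240 to win, although DO-1 will probably be brighter on both plasma and recombinant aggregates.

3. For each reaction, bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Incubate with 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase for ten minutes each, washing after every step. Refine concentrations by signal-to-blank ratio and dynamic range.

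4. Make a calibrator by coupling equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica particles with EDC and sulfo-NHS. Recombinant aggregates vary too much in size and structure to be more than positive controls.

5. Fit a four-parameter logistic curve weighted by 1/y², and derive the detection limit from the blank mean plus 2.5 standard deviations. Measure the remaining samples in particle equivalents.

6. Verify that separation persists after dividing by total protein, and examine extreme values for anti-mouse antibody interference.

7. Since unfolded monomers can also bind PAb240, perform pull-down and super-resolution imaging with the same pair. Look for clusters larger than those of denatured monomer.

Support for this assay comes from one centre, so validate any threshold independently. A raised value establishes neither tumour type nor TP53 mutation.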